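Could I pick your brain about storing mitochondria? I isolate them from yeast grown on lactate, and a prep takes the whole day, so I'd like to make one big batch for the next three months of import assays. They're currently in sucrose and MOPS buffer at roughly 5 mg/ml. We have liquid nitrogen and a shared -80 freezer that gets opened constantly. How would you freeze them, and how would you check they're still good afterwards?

Snap-freeze single-use aliquots in liquid nitrogen and keep them at -80 °C. Yeast mitochondria normally stay import competent for months this way, so one big batch is sensible.

Your buffer is fine if it is close to standard SEM (250 mM sucrose, 1 mM EDTA, 10 mM MOPS-KOH, pH 7.2). I would do the following:

- Concentrate them to 10 mg/ml, since they tend to keep better that way. Spin at 12,000 g for 10 minutes at 4 °C and resuspend gently with a cut tip.
- Make aliquots for one experiment each, typically 25 to 50 µl, allowing 25 to 50 µg per reaction. Swirl the stock often because they settle.
- Freeze them straight away in prechilled, prelabelled tubes, and move them on dry ice.
- Store them low and at the back of the freezer, in a box inside an insulated container. If you have vapour-phase nitrogen storage, cryovials there are better still, given all the door opening.
- Thaw on ice just before use, and never refreeze.

The best quality check is import itself. Run a matrix precursor such as Su9-DHFR for 2, 5 and 15 minutes, followed by proteinase K, with a valinomycin control to collapse the membrane potential. You want a processed, protected band that increases with time and is absent from the control. Compare fresh and thawed material at the start if you can, then repeat monthly with aliquots of the same lysate. A modest drop after freezing is normal.

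If import weakens, check membrane potential with DiSC3(5), and test the outer membrane by seeing whether an intermembrane space protein such as Tim10 survives proteinase K. Including 2 mM each of ATP and NADH, an ATP regenerating system and fatty acid-free BSA in the reaction helps get the best from thawed mitochondria.

Freeze any strains you will compare on the same day, and use a fresh prep for experiments that need tightly coupled respiration.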